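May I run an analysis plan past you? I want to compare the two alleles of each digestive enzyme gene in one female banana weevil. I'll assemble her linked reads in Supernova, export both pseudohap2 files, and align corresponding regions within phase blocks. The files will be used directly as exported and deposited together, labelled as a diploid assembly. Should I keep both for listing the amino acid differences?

Keep both, since the differences between them are your data. Alternative haplotypes cause trouble when they pass for separate loci in a supposedly haploid reference. Scaffolding with a highly redundant guide can also fill such a reference with false duplicates. You are using the exports directly, declaring the assembly diploid, and pairing the copies as alleles, so nothing is being counted as an extra locus.

Annotate the enzyme genes in each file and match them by position. Confirm that each gene lies within one phase block, because phase need not carry across block boundaries. Align the paired coding sequences, translate them, and list the substitutions. Map her reads back to confirm that both variants are supported at the sites you report.

If you run BUSCO on the two files together, expect most genes to appear twice, as they should in a diploid assembly. Purging would remove the very alleles you want to study. Carry out the comparison as planned and deposit both haplotypes.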